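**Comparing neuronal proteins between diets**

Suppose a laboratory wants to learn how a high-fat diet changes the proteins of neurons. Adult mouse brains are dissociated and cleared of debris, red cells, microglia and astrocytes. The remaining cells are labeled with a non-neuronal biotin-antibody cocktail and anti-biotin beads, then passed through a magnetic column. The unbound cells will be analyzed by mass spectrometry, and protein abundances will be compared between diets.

A hasty analysis could report that neurons make more claudin-5 on one diet, when those samples merely contain more endothelial cells. Anything insufficiently labeled leaves the column with the neurons. The cocktail can deliver 90% purity or better, but it can also miss many endothelial cells or oligodendrocytes.

Begin with a practice preparation. Use RT-qPCR to compare Pecam1 and Cldn5 (endothelium) and Olig2 (oligodendrocytes) with Map2 and Tubb3 (neurons). Where endothelium remains, include 10 µL of CD31 MicroBeads with the 20 µL of anti-biotin MicroBeads for each brain, and incubate for 12 minutes at 2–8°C before loading the column. Where oligodendrocytes remain, try anti-O4 depletion ahead of the cocktail. Experience differs among laboratories and support for these additions is limited, so repeat the marker measurements afterward.

Count the cells as well, since recovery ranges from tens of thousands to hundreds of thousands or more. Measure the extracted protein before choosing a workflow. Scarce material calls for low-input preparation across all samples, including any companion RNA libraries.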